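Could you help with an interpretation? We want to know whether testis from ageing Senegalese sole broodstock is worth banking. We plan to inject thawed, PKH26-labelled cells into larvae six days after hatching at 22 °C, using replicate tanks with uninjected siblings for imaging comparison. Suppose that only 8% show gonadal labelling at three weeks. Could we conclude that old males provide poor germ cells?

Autofluorescence would be many people's first objection, but your uninjected siblings let you recognise it.

My concern is that you would be judging a donor by an outcome that also depends on the host's stage of development. Very young hosts seem ideal because their defences are immature. However, a growing organ may take in cells only for a little while, and outside that time even excellent cells would score badly.

That may be why six-day sole larvae give only about 10% incorporation or less, though the reason isn't established. Your 8% would be ordinary for those recipients, so it couldn't convict the old males, and you might discard useful tissue.

Run the test in larvae that are just entering metamorphosis, where thawed cells normally reach about 27%. At 22 °C that means around day 10 and 5.2 mm. Confirm the stage by daily inspection, and leave out fully settled fish, because incorporation falls again by the end of metamorphosis. Give siblings at the same stage cells from younger males. A consistent shortfall against that group, across spawns, would be evidence against the older donors.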